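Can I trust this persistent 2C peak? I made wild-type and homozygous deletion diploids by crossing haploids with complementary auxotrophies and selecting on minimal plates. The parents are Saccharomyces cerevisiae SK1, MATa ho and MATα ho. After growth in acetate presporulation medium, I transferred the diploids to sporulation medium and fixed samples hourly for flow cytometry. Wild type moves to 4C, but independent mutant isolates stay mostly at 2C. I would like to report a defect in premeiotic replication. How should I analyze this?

Most people would start by gating single cells and plotting the 4C fraction against time, and that is the right analysis for your strains.

The comparison can mislead in fission yeast diploids made from standard h⁺ and h⁻ parents by ade6 complementation. Those cultures contain cells that express just one mating type or that mate, probably because mat1 keeps switching. The former can resemble arrested cells, and the latter add to the higher peaks. The remedy there is to use nonswitching H1Δ17 parents, with a different antibiotic marker linked to each mat1 allele, and select for both.

Your parents, however, are ho budding yeast. They lack the functional endonuclease that initiates switching, and their MATa/MATα diploids are stable nonmaters. You can keep your strains and proceed as follows.

1. Sonicate the fixed samples briefly, and use the same RNase treatment, stain and instrument settings throughout.
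2. Remove debris by scatter and doublets by pulse width against area.
3. Locate 2C and 4C using wild type, and apply those boundaries to the mutant.
4. Check that both genotypes began mostly as unbudded 2C cells, so that they had comparable starting points.
5. Divide the number of 4C cells by the number of gated single cells at each time. Plot each independent culture separately, and include a late sample to distinguish a delay from a lasting block.
6. Examine DAPI-stained cells for buds, nuclear divisions and spores, because a mitotic cell can also have 4C content.
7. Confirm that the mutant stays viable and grows on glycerol, since dead or respiration-deficient cells will not sporulate.

If those routine checks pass, report that the mutant delays or fails to carry out premeiotic replication. DNA content alone will not tell you whether the gene acts in replication itself or earlier, at entry into meiosis.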